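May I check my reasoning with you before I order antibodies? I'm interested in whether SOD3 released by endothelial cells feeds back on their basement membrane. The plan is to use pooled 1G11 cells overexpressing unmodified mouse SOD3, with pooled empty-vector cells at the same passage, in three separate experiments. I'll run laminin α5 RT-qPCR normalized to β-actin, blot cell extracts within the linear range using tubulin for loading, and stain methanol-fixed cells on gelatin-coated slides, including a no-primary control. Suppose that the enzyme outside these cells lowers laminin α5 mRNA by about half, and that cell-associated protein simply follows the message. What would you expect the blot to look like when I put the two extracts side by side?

Let's follow the laminin from dish to membrane and see whether anything distorts the twofold difference we've assumed. Both pools share the same vector backbone, passage and medium, and the SOD3 has no tag to disturb its binding to matrix. If the medium contains heparin, it could displace SOD3 from the cell surface, but your premise already grants that the enzyme lowers the message. Gelatin and methanol belong to the slides, where they could affect adhesion or epitopes without touching the blot.

We might worry about laminin that the cells didn't recently make, either from serum or from matrix laid down earlier. A shared background would compress the difference. For example, background equal to the true control signal would turn a ratio of 0.5 into 0.75. However, washed monolayers should retain little serum laminin, gelatin is denatured collagen and an unlikely source of α5, and established pools deposit their matrix while already expressing SOD3. We have also assumed that cell-associated protein follows the message, so little room remains for this effect.

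Then we have extraction and transfer. Laminin α5 is roughly 400 kDa and disulfide-linked to its partner chains, so mild lysis can leave some behind, and a short transfer can leave more in the gel. Those losses should take a similar fraction from each sample, weakening both bands while preserving their ratio. SDS extraction with a reducing agent, a low-percentage or gradient gel and a long wet transfer should give us enough signal.

We should therefore see a laminin α5 band near the top of the blot, at roughly 350 to 400 kDa, about half as intense in the SOD3 lane as in the empty-vector lane. Tubulin, near 50 kDa, should look equal, giving a normalized ratio of about 0.5. Your reasoning holds, so order an α5-specific antibody validated for blotting mouse protein.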